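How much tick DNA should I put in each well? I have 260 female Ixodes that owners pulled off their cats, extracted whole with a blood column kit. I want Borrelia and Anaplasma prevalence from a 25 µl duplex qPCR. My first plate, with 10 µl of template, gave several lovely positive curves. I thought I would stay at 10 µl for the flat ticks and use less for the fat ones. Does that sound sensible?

**Best answer:** Loading plenty and worrying only about engorged ticks is common, but flat ticks from hosts can inhibit too. Affected extracts typically lose a target entirely without a warning Cq delay, so your lovely curves clear neither other extracts nor the other target.

Run everything at 2 µl in duplicate, including your earlier negatives. Labs disagree about this effect, so test yours. Spike both targets into the master mix, and run 40–50 negatives, flat through engorged, at 2, 5 and 10 µl with a spike-only control. Count each target's dropouts, and require zero at your chosen volume.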